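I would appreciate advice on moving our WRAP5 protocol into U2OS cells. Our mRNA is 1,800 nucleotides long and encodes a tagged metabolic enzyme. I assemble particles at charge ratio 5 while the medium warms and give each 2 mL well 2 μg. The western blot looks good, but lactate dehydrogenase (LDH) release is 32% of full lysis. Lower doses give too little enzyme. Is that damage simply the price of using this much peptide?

It may not be, because toxicity can depend on how long the peptide and mRNA have been stored together. After one to three months at 4 °C, WRAP5 particles can be far milder and still deliver well. The limited evidence concerns HeLa cells and a shorter transcript, so you will need to test it in your system.

1. Use 6 nmol of WRAP5 per 2 μg of mRNA, each diluted to the same volume in 5% glucose. Add the mRNA to the peptide, let it stand for 30 minutes and sonicate for five.
2. Hold the finished particles at 4 °C for a month. This is the change that matters. Set aside peptide and frozen mRNA for a same-day control.
3. Confirm by light scattering that the particles measure roughly 50–90 nm.
4. Transfect neighboring wells with each preparation for four serum-free hours, then bring serum to 10%.
5. At 24 hours, measure LDH against untreated and fully lysed wells, and compare the enzyme on a single blot.

Move to stored particles if they give sufficient enzyme with less damage, aiming for well below 20% release.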